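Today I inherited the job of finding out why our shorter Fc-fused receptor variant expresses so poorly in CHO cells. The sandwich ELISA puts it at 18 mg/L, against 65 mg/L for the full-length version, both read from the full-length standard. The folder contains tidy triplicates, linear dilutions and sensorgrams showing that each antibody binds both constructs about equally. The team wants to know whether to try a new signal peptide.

Above all, I need a short-variant standard whose concentration owes nothing to this ELISA. I'll purify a little of both constructs from our CHO process and quantify them by A280, each with its own extinction coefficient.

Why isn't the folder enough? Those sensorgrams test one antibody at a time. On the plate, the detector meets captured protein, which might have changed shape far from the capture site. If that scaled every reading by a quarter, I would still see tidy triplicates and linear dilutions. I can't assume that mechanism, or even a bias, but I can measure the response.

I'll put both series on one plate in spent medium, fit four-parameter logistics and check parallelism. Then I'll calculate r = apparent/known for the short variant on the full-length curve. A steady r makes the old result 18/r mg/L, while a drifting r rules out that correction. Either way, I'll rerun the harvests against their own standards and check five spike levels over several days. The signal peptide can wait until I know the gap is real.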